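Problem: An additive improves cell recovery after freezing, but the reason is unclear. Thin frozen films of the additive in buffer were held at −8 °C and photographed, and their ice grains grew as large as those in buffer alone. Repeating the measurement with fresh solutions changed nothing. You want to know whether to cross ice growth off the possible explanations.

Action: Repeat the assay with cells before crossing it off. Cells can change an additive's behavior, so one that is inactive alone may inhibit recrystallization in the mixture you freeze. Measure mean largest grain size, G, in buffer, additive, cells, and additive plus cells, using your protective dose and matched working cell density. If G(additive + cells)/G(cells) is clearly below both one and G(additive)/G(buffer), inhibition depends on cells and may contribute to protection. Evidence for this effect is narrow. If your combination is also inactive, rejecting the mechanism is much better justified.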